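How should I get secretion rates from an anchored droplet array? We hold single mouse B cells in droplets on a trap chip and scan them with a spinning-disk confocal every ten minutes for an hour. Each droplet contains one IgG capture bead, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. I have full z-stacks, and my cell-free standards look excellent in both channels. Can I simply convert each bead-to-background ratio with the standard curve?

First sum the A647 signal over each entire droplet. With lactate mix present, some live B cells destroy that fluorescence, apparently by oxidation. Bead and background can dim together, so your ratio may hide the damage, and cell-free standards cannot reveal it. Traps and confocal optics leave that chemistry in place.

Load the same cells with and without mix, including your most activated sample. For each occupied droplet, compute percent loss as 100 × (first total − lowest later total) / first total. Flag anything above the median plus three standard deviations of occupied droplets without mix, then check for tracking errors or clipped stacks.

Nearby empty droplets control for bleaching, while cell-free mix plus lactate tests the reaction alone. In a diagnostic run, about 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets, should bring flagging back to baseline.

Report the flagged fraction per condition and call those cells' IgG unmeasurable. Dropping them silently favors low lactate producers. Compare the remainder with your mix-free run, and use that run for population IgG if many fade.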